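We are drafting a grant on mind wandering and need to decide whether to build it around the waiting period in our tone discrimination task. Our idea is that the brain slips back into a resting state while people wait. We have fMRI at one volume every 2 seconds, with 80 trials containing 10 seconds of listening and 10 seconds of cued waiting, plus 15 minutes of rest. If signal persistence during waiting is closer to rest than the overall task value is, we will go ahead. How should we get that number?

Change your decision rule first, because it could be met without any mind wandering. Isolating the waits means concatenating them, and concatenated task fragments usually have a higher Hurst exponent than the original run, landing near fragmented rest. Listening may look just as restful.

Prepare three 400-point series per region: five volumes from each waiting cue in order, five from each listening onset in order, and eighty five-volume resting fragments in random order.

Use detrended fluctuation analysis on all three. Centre the values, take running totals, subtract quadratic fits in windows of s volumes, and call the root-mean-square error F(s). Average it across sessions and read the exponent from the slope of log F versus log s, using a shared straight range of small windows. Fully randomised volumes should give about 0.5.

Pursue the idea if, in regions chosen beforehand, waiting differs from listening and lies nearer fragmented rest. The processing shift depends on timing, so measure yours too. Even a favourable result shows only similar short-scale structure, so budget for a behavioural measure of mind wandering.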